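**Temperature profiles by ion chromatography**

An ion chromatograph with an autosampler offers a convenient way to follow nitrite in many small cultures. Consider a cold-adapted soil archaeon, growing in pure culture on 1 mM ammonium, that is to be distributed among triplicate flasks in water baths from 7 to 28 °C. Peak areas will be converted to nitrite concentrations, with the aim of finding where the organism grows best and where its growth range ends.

Subculture the flasks from the fastest bath and the next warmer bath before assigning either value. When nitrite reaches 600–700 μM, inoculate fresh medium at 20% v/v and return it to the same bath. For every passage, calculate the rate over the straight portion of the semi-log plot as (ln N₂ − ln N₁)/(t₂ − t₁), where N is nitrite concentration and t is time. Three passages in total makes a sensible beginning, although it does not prove lasting stability.

Precise chromatography cannot replace these transfers. A 20% inoculum allows only about 2.3 doublings, and cells can go on oxidizing ammonia temporarily under conditions that will not sustain them. In a cold-adapted soil archaeon, the temperature that leads in the first batch can yield a lower rate with each transfer, and a culture a few degrees warmer can almost halt after one. A single run can thus place both the optimum and the upper limit too high.

Discard temperatures whose rates keep declining, and extend the transfers to cooler baths as needed. Among those with stable rates, give the fastest as the optimum and the warmest as the highest temperature shown to support growth.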